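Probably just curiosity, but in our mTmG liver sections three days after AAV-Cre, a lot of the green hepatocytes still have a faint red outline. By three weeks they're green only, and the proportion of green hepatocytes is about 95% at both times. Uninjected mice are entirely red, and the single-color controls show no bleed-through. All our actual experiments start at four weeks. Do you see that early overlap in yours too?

That early overlap is expected in mTmG liver, and the red outline is almost certainly leftover membrane tdTomato. I don't have sections of my own to compare, but your time course fits well. Cre removes the tdTomato gene, while the protein already made stays until it is degraded. Adult hepatocytes rarely divide, so there is little dilution, and the red can take a week or two to fade while GFP is already visible.

Having about 95% green cells at both times tells you that labeling was essentially complete by day three. Hepatocytes are often polyploid, so some reporter copies may recombine a little later than others, but an unrecombined copy that persisted would keep the cell red at three weeks.

Nothing needs changing for experiments starting at four weeks. If your Cre is hepatocyte specific, sinusoidal endothelium, Kupffer cells and bile ducts will stay red, so thin red lines along the sinusoids are normal even then.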